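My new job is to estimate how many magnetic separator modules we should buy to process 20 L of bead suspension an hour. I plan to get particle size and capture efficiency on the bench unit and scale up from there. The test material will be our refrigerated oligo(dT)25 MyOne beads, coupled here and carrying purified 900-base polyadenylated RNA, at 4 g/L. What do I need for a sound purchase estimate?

I need capture data for single beads. In deionized water, these form easily captured clumps of several micrometres within minutes, stirred or not, so I could end up buying too few modules. Despite the salt, they stay separate in stirred lysis/binding buffer. I'll make it with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. Cold stock clumps anyway, so I'll probe-sonicate after storage and before every run, giving 0.4 L one minute at 52.3 kW/m³. I'll calculate the order from sizes and capture measured in that buffer.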